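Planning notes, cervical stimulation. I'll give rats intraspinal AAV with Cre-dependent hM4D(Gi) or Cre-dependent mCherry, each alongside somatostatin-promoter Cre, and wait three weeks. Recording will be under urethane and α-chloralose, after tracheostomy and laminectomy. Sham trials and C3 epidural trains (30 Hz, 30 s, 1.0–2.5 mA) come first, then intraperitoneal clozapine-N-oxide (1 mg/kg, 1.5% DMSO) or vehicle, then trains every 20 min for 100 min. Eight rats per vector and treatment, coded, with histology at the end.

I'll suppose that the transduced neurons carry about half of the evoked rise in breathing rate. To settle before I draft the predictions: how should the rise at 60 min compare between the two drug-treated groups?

Your readout is the brainstem's rhythm responding to input from the cord, so anything that dampens either the spinal relay or the rhythm generator could shrink the rise. The first candidate is clozapine-N-oxide itself, which converts partly to clozapine in rats and can act on native receptors. To mimic your effect it would have to remove about half of the response, which is unlikely at 1 mg/kg. More importantly, your mCherry rats receive the same dose. If the targeted neurons contributed nothing, the two drug-treated groups would change together, and any action of the drug alone would show as a gap between mCherry with drug and mCherry with vehicle.

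Drift in anaesthetic depth, or fatigue with repeated trains, could also reduce the rise. Urethane with chloralose is usually fairly stable over this period, and all groups share the schedule, so this should not create a difference between vectors. Reporting the rise in breaths per minute alongside the pre-train rate will show whether a shifted baseline is distorting the percentages.

What could hide some of the effect is incomplete silencing. hM4D(Gi) reduces excitability and transmitter release, but strong electrical drive can partly overcome it. It would have to be almost wholly ineffective to erase the difference, and three weeks of expression and 60 min after injection are both suitable timings. I would therefore treat a halving as roughly the largest effect to expect.

I would predict a clearly smaller rise at 60 min in the hM4D(Gi) rats, about half that of the mCherry rats if silencing is effective and roughly two-thirds if it is partial. For example, a 20% rise in the mCherry group would correspond to roughly 10–14%. The mCherry rats and both vehicle groups should stay near their pre-injection responses, and your design supports attributing that difference to inhibition of the transduced neurons.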